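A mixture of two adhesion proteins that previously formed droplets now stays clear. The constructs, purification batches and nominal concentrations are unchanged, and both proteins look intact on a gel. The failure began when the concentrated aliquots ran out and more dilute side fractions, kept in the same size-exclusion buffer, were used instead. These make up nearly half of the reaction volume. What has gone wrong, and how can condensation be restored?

Most likely you are carrying in too much salt. Size-exclusion buffer now makes up nearly half the reaction, so a stock containing 300 mM NaCl, for example, adds almost 150 mM, enough to suppress many condensates. Any glycerol comes along too.

Spin-concentrate the fractions to their old concentration, or exchange them into assay buffer just before use. Alternatively, reduce the salt in the diluent to match the original final composition, keeping the crowder constant. To confirm, compare an exchanged sample with one given the extra size-exclusion buffer back. Only the first should condense.

If both stay clear, the side fractions may contain less active protein or a different oligomeric state, which a denaturing gel would miss. Remeasure their concentrations, rerun size exclusion and use the main peak, or prepare fresh protein.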